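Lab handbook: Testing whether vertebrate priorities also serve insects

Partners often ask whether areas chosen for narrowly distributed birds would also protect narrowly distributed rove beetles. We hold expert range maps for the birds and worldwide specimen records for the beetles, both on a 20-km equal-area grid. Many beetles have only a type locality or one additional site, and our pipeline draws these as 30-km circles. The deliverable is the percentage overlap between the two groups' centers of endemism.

Weight each beetle by **1/(A + c)**, where A is its mapped area and c starts at **60,000 km²**, and settle c before calculating any overlap. Plain 1/A gives enormous weights to species whose ranges are merely unrecorded. It turns collecting stops into centers, so an apparent mismatch with birds may reflect where entomologists traveled.

1. Retain all species. Some of those collected once really are local endemics, and deleting them discards that information.

2. Begin with the full constant, about twenty times the area of one circle. This step matters most. Under 1/A, a single-site beetle counts 35 times as much as one covering 100,000 km². Setting a minimum area of two circles leaves 18 times, whereas our constant leaves 2.5.

3. Add the weights in each cell and mark the highest-scoring tenth of the land. Use the same fraction for birds so that the areas are comparable. Their well-surveyed ranges may need no damping.

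4. Draw beetle maps at c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Wide spacing is necessary because several small constants can agree by sharing the same artifacts.

5. Adopt the lowest value that clears most circle-sized spots while preserving small centers known from thorough fieldwork. Going higher moves the map toward species richness. Our default rests on visual judgment and has not been validated against true ranges, so flightless lineages and regional projects may need less.

6. Compare the result with smoothed record density, because damping leaves some bias. To estimate it, fit a random forest of log rarity on density, climate, elevation, realm and the rarity of better-known groups, tuned by spatial cross-validation. Predict with density at its maximum everywhere, and treat new centers as survey targets.

7. Calculate overlap from the step 5 map, since a prediction that uses bird rarity would make the comparison circular. List the centers that change with c.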